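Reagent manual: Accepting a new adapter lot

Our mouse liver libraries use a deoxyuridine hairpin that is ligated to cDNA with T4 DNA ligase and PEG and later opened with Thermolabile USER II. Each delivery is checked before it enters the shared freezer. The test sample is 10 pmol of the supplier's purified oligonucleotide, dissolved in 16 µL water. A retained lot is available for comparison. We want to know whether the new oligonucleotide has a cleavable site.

1. Digest the sample without prior cleanup. Purification is needed when ligated product sits in a heat-inactivated ligase/PEG reaction, where cleavage is poor. This oligonucleotide is already clean and in water.
2. Supply 2 µL of 10× CutSmart and 2 µL USER II (1 U/µL), and allow 15 minutes at 37°C. Prepare matching enzyme-free and retained-lot tubes as references.
3. Compare equal loads on a denaturing gel, which separates the cut pieces. Accept the lot if its intact band fades as much as the retained lot's does. This verifies the reagent only, not cleavage within a ligation.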